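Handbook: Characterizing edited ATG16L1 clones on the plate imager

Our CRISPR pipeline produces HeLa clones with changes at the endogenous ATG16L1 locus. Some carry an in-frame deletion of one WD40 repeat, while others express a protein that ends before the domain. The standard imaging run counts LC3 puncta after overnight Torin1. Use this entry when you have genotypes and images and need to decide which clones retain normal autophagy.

1. Sort clones by what remains of the propeller, because deletion size misleads. Expect almost no lipidation with one repeat missing, and slower but real activity with the domain gone.
2. Check ATG16L1 abundance and plate parental and knockout controls, since low expression can mimic a defect.
3. Image after 0, 1, 3, 6, 12 and 24 hours of Torin1. Overnight treatment alone lets slow clones catch up.
4. Confirm by blot, because puncta can be aggregates. Flux equals normalized LC3-II with bafilomycin minus normalized LC3-II without it.
5. Label with azidohomoalanine for 18 hours, chase for two, and read retention 12 hours later. Compare untreated clones directly, because Torin1 responders may still degrade little at rest and so retain more label.
6. Co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. A broken propeller can block FIP200 binding with its site intact, and preserved ATG5 binding then suggests failed recruitment.
7. Verify each prediction in independent clones. The evidence is thin, comes from tagged constructs, and conflicts with reports of largely harmless whole-domain removal.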